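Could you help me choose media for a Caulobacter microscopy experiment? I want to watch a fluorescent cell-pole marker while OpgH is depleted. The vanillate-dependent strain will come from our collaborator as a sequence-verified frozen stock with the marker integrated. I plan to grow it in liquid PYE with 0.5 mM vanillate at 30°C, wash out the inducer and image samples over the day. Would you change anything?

Most people would start with PYE plus vanillate, and that is right for your experiment. The medium becomes a concern when an OpgH depletion strain is being made or given another allele. At that stage, clones can fail to be recovered in PYE yet be obtainable in M2G minimal medium, for reasons nobody has established. Your stock already contains the marker and has been verified, so you have nothing to construct. Finished depletion strains grow like wild type in PYE with inducer.

Revive the stock with vanillate present and grow it to exponential phase in your PYE with 0.5 mM vanillate. Wash the cells in inducer-free PYE, then divide them between two flasks and restore vanillate to one. Image both at the start and at matching times afterward, diluting as needed to keep them out of stationary phase. The induced flask shows you the marker's normal behavior. Depletion is lethal, so always start new cultures from the stock or from induced cells.

Go ahead in PYE.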